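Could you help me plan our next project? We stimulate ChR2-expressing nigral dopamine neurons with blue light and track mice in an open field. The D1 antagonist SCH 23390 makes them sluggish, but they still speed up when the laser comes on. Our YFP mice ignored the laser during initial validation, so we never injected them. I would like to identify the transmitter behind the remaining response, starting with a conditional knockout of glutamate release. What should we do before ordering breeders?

First establish that there is a remaining response to explain. A drug that lowers activity can change how mice react to light delivery itself, so your YFP mice might also speed up once injected. Neither their drug-free validation nor your laser-off periods can reveal that.

1. Give both groups vehicle and SCH 23390 in counterbalanced order, with a washout. Match light power, previous exposure and the off, on, off schedule.
2. For each session, calculate Δ as light-on minus baseline distance per minute. Avoid percentages, which low baselines inflate.
3. Compare drug and vehicle Δ in the YFP mice first.
4. Within each treatment, estimate S = mean Δ(ChR2) − mean Δ(YFP), with a confidence interval. Test attenuation using S(drug) − S(vehicle).

Order breeders only if S(drug) is reliably positive. If both groups rise and the interval is wide, the question remains open. Evidence for this artefact is narrow, so your controls must show whether it occurs with your drug. For now, report that locomotion rose but that a nonspecific light response cannot be excluded.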